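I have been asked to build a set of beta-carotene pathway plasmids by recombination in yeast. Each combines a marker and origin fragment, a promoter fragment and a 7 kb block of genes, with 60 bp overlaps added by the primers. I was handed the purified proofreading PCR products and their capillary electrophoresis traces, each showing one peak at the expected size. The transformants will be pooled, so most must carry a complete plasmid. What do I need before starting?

I need evidence that the gene block still has its ends. A missing overlap would remove under 1% of its length, which these traces cannot reliably show. Yeast could then close the marker and origin without the genes and fill my pool with empty plasmids. That could cost me more than point mutations would.

I will order primers of about 20 bases matching the very tips of each fragment and re-amplify a dilution of each purified product. My tailed primers are useless here because they would restore whatever is missing. I will include a water blank and, if we have one, a finished plasmid.

If that plasmid amplifies and my fragment does not, I will remake the fragment from its original template with another polymerase, probably PrimeSTAR GXL despite its lower fidelity, and retest. If neither amplifies, my assay needs fixing.

Support for this explanation is narrow, and passing only means that some molecules are whole. I will therefore check every junction in sample colonies before pooling, and sequence any plasmid we keep.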